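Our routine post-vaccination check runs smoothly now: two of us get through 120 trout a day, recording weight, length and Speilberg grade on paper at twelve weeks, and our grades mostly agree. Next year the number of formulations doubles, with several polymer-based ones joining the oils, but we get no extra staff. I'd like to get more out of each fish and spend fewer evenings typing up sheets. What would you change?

I would switch to direct electronic entry and spend the time saved on a separate pigment score, a fluid check, and liver and spleen weights. Speilberg grading was designed around oil reactions in salmon and counts pigment only at grades 5 and 6, whereas trout develop it without adhesions. Polymers could score well while causing pigment, fluid, organ enlargement or tissue changes.

Use a waterproof tablet with an offline form, such as ODK or KoboToolbox, with required fields, range checks and barcoded sample labels. A balance that sends readings directly removes more typing. Have one person dissect while the other records, both blind to formulation, and back up daily.

For each fish, keep your current measures and add gutted weight, the two organ weights, tick boxes for distension, fluid and residue, and one labelled photograph. Grade pigment and adhesions separately as 0 (none), 1 (single), 2 (moderate) or 3 (extensive), checking the fat beneath the injection site. Small spleens need a milligram balance shielded from draughts. Express organs relative to gutted weight, since fluid can inflate whole weight.

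Fix injection site, liver, spleen, kidney and pyloric caeca from five random fish per group in buffered formalin. Process controls and polymers first, adding Martius scarlet blue to compare fibrin deposits, and hold the rest until something warrants a look. For the polymers, add a small sample with saline controls at two to three weeks, because early reactions may be gone by twelve.

These additions will slow you down, so time a trial on twenty fish and stagger vaccinations to spread the sampling days, with controls in each round. Use this year's variation to see whether fewer fish per formulation would do. If time is still short, weigh organs from just ten to fifteen per group.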